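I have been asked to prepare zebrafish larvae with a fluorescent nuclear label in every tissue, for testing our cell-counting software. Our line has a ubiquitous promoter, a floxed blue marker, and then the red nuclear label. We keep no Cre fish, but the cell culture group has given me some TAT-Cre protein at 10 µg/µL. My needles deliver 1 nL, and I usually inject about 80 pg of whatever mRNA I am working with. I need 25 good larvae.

My first thought is to use my usual 80 pg, but that amount works because each mRNA is translated many times. With protein, the embryo only ever has what I put in, and 80 pg would probably leave every larva blue.

I need about 1 ng. Dividing 1 ng by 1 nL gives 1 µg/µL, so I will dilute the stock tenfold in ultrapure water, on ice that morning, and inject into the cell at the one-cell stage. If I doubt my drop size, I will lean towards 2 ng. Half a nanogram gives mostly mosaics, whose unlabelled nuclei would spoil the counts, while heavy losses are expected nearer 10 ng.

Roughly two thirds of carriers should be healthy and fully switched, so 50 carriers leaves a margin. At four days I will compare them with uninjected and mock-injected siblings and keep those that are evenly red with no blue.

This dose rests on one lot and one reporter. If eggs allow, I will try 0.5, 1, 2 and 5 ng and keep whichever yields the most usable larvae.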